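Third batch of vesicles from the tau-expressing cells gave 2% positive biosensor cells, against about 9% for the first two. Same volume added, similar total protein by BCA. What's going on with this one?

My best bet is that this batch carries less seed-competent tau. BCA mostly measures other vesicle proteins and medium carryover, so matching it doesn't match the seed dose. If the batches were tested on different days, though, the assay itself could be responsible.

The quickest test is to run batch three beside a retained aliquot of batch one or two on the same plate, in triplicate at three doses spaced threefold apart. Include a known tau fibril or seeding lysate standard and a vehicle control. If only batch three is low, look at the donors or the prep. If the old batch and standard have dropped too, look at the assay.

1. The donor cells may be making fewer seeds. Expression or aggregate load can drift with passage, and confluence and collection time matter too. Compare donor lysates for total tau and seeding activity. If either has fallen, thaw an early vial and match the original harvest conditions.

2. The biosensor cells may have been less responsive. Passage, density and transfection reagent, if you use it, all shift the percentage. Use early-passage cells at the original density, fresh reagent and the same incubation time, and check your gates against the vehicle control.

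3. The prep may contain fewer vesicles and more contaminating protein. Blot equal volumes of each batch for tau and syntenin or CD63, and count particles if you can. Low markers suggest poor recovery, so review the pelleting or fraction collection. Normal markers with low tau point back to the donors.

4. The vesicles may have lost activity in storage. Suspect this if tau and markers look normal but the batch had extra thaws or longer in the fridge. Use single-use aliquots in low-binding tubes at -80°C.

If all that checks out, including particle counts, the batches might differ in small tau oligomers, though this is a long shot. Semi-denaturing agarose gels resolve these poorly, so cross-link intact, tau-matched vesicles in PBS with glutaraldehyde (start at 0.005%, 15 minutes, 37°C), quench with Tris, then run SDS-PAGE and blot. Include lysate and vesicles from cells with only soluble tau. Titrate so that this lysate stays monomeric, and bear in mind that the vesicles may smear even without aggregates.

If no earlier material remains, make a fresh batch from early-passage donors and compare against that. Freeze plenty of standard aliquots for future plates, and keep batch three in your dataset unless you find a technical fault.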